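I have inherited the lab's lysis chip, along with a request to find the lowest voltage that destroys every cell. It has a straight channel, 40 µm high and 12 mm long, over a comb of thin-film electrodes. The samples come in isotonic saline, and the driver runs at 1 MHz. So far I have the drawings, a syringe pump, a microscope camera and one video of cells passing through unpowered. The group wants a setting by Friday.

My instinct is to hold a few cells still and raise the voltage until they pop. But where would they sit? At this conductivity and frequency, dielectrophoresis is negative, so they would retreat to the electrode centres, where the field is weak. I would be measuring how safe that refuge is, and if I waited long enough I might simply cook them. Moving cells have to cross the strong field at every edge, so the pump must stay on.

That makes my answer a curve of voltage against speed. I'll begin at 2 mm/s, which gives a six-second transit. Once unpowered cells are exiting steadily, I'll apply my top voltage and allow several transits for stragglers near the walls. A pass means a busy inlet, an empty outlet and no pile-up in between, with cells returning when I cut the power. I'll descend in 1 V steps to the first failure, cooling between runs, and then repeat at higher speeds.

I also need an outlet temperature probe, so I can discard runs nearing 50 °C, and effluent counts to catch survivors the camera misses.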